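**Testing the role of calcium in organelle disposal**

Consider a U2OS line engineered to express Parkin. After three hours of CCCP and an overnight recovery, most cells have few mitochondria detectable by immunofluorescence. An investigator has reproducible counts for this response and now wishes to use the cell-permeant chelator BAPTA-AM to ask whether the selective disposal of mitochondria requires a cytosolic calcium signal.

Most people would begin with 10 µM and take persistent mitochondria as a positive answer. Yet this concentration can shut down general autophagic turnover, so the most impressive block may say the least about selectivity.

Calibrate the chelator against flux first. Prepare cultures with vehicle and with 2.5, 5 and 10 µM BAPTA-AM, both with and without CCCP, loading them exactly as for microscopy. Expose one of each pair of wells to 200 nM bafilomycin A1 for about two hours. Immunoblot for LC3, correct for loading, and subtract:

Flux = LC3-II (with bafilomycin) − LC3-II (without bafilomycin)

If bafilomycin no longer raises LC3-II, turnover has stalled, however dark the band. Discard concentrations that reduce flux relative to vehicle, and compare mitochondrial counts at those remaining. Should none of these impair clearance, the chelator provides no evidence of a mitophagy-specific requirement.

In Parkin-expressing RPE1 cells, expect 5 µM to inhibit clearance partially without an evident loss of flux. This guidance rests on one line, so the window must be established afresh in U2OS cells.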